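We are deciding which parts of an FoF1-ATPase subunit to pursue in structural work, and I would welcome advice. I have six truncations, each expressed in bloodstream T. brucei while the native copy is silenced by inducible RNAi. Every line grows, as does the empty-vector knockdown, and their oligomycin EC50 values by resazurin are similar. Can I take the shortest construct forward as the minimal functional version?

Comparing oligomycin EC50 values is customary, but even substantial ATPase loss may only halve them, so failed rescue can resemble success. Retest with carboxyatractyloside, which blocks ATP import through the ADP/ATP carrier and can separate depleted cells by an order of magnitude or more. Run ten threefold-spaced doses, allowing for millimolar concentrations, and calculate EC50(uninduced)/EC50(induced) for each construct. Rescue should bring that ratio toward one. This application is untested, so first confirm that empty-vector and full-length controls separate clearly. Verify assembled complexes on blue native immunoblots before committing to a construct.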